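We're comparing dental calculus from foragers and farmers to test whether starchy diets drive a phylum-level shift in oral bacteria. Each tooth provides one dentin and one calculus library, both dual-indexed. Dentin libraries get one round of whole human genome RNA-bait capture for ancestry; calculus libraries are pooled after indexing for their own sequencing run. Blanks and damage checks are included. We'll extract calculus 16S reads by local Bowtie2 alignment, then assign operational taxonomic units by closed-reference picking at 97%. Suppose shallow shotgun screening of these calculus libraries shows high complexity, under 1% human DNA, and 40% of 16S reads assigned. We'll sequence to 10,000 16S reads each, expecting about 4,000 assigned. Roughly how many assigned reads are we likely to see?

My 4,000 comes from applying a screening rate to a deeper run, so I need to know whether anything that produced the 40% changes in between.

Capture is the first candidate. Human RNA baits could pull down conserved bacterial ribosomal fragments, altering which 16S reads get sequenced and how well they are assigned. But only the dentin libraries are captured. The calculus libraries are separate, dual-indexed and sequenced on their own run, so neither bait selection nor index hopping from dentin should reach them.

Next, closed-reference picking at 97% suits long, accurate reads from well-catalogued organisms. Mine are short and damaged, and two mismatches in 50 bases already fail the threshold. Local alignment also admits reads that only partly overlap the gene. Those losses could be large, but the screen used these same libraries, so they are already in the 40%.

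Could depth itself change the rate? With de novo clustering it might, since reads affect one another's clusters. Here each read is compared independently with a fixed reference, so more reads should reveal more rare taxa without shifting the fraction assigned. Running out of unique molecules would matter, but high complexity argues against that. If 16S makes up roughly 0.1–0.2% of reads, I need about five to ten million per library, a modest demand. Human DNA below 1% costs almost nothing, and my target is counted in 16S reads anyway.

That leaves sampling. Counting noise at 10,000 reads is about ±100 at 95% confidence. The screening estimate is probably looser: if it rested on 500 16S reads, for example, it would allow roughly 3,600–4,400. Individual libraries will also vary with preservation and composition, but I see no reason for a systematic shortfall.

I expect about 4,000 assigned reads per library on average, and I'll sequence as planned.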